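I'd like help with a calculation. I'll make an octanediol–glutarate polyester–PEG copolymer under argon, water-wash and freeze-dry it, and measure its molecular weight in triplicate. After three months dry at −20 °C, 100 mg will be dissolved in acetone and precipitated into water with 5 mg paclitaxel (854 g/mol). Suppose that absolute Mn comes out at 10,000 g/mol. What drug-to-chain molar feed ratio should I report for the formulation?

The ratio needs the moles of drug and the moles of polymer chains. Mn is the right average for this, because it is the total mass divided by the number of chains. Since yours is an absolute value, it needs no correction for calibration against a different polymer.

The one question is whether an Mn measured three months earlier still describes the material you weigh out, given that ester bonds can hydrolyse. That would require water and enough warmth or catalysis for the reaction to proceed. Your polymer will have been washed, freeze-dried and kept dry at −20 °C, conditions under which hydrolysis of an aliphatic polyester is extremely slow. Any change over three months should be smaller than the uncertainty of the molecular weight measurement, so the original Mn is the value to use. Brief contact with water during precipitation does not alter what was fed in.

The polymer amounts to 0.100 g ÷ 10,000 g/mol, which is 10.0 µmol of chains.

The paclitaxel amounts to 0.005 g ÷ 854 g/mol, which is 5.85 µmol.

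Dividing drug by polymer gives 5.85 ÷ 10.0 = 0.585, equivalent to about one drug molecule for every 1.7 chains. Two significant figures are enough, as Mn is rarely known to better than several percent. On a mass basis, the same feed is 5% relative to polymer, or 4.8% of the combined solids. These figures describe the input, and the amount encapsulated is a separate measured quantity.

Report a paclitaxel-to-chain molar feed ratio of **0.59:1**, based on an Mn of 10,000 g/mol.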